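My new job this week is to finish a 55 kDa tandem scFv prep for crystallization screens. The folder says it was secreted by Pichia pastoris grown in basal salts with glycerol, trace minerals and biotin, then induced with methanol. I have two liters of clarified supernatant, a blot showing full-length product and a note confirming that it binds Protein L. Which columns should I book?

Most people would start with Protein L and follow it with size exclusion, so I'll check whether anything in this feed argues against that.

That pair can fall short with bovine plasma or serum. Bovine IgG can survive capture, albumin can travel with the product, and a kappa species of about 50 kDa can share the monomer peak. With such a feed, I would consider sending the Fc-free fragment through Protein G to trap the IgG, and I would track the other two separately.

This yeast grew on salts, biotin and simple carbon sources. Nothing in the fermenter supplied bovine proteins, and Pichia makes no immunoglobulin or serum albumin of its own. Protein G would have nothing to remove, and the handling would cost me product.

I'll book the usual two columns. I'll adjust the supernatant to neutral pH, filter it, load Protein L, wash, elute with acid and neutralize promptly. After Superdex 200, I'll run routine gels for clipping, then pool and concentrate the intact monomer.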